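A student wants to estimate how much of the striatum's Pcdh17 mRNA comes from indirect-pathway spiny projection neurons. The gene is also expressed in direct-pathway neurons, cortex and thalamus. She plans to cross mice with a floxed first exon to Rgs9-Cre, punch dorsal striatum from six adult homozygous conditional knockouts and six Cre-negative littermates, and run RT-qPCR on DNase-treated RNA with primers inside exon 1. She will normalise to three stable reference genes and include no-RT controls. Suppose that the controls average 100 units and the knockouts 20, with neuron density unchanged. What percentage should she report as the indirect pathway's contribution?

A conditional knockout removes a transcript from every cell in which Cre has acted, so the drop in signal belongs to that whole population. Rgs9 is expressed in spiny projection neurons of both pathways, and Rgs9-Cre recombines in both. Because direct-pathway neurons also express Pcdh17, they will lose exon 1 along with their indirect-pathway neighbours. The two types are about equally numerous, so this is a large effect. Expression in cortex and thalamus matters little, since those cell bodies lie outside the punch.

The fall from 100 to 20 units therefore means that about 80% of the mRNA comes from the two types together, assuming efficient deletion and no compensation. The remainder could come from other cells or from neurons that escaped recombination. Halving the figure to 40% would assume equal expression per cell, which she has not measured.

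She cannot report an indirect-pathway percentage from these data. To obtain one, she should repeat the comparison with Adora2a-Cre, which is selective for that pathway within the striatum.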